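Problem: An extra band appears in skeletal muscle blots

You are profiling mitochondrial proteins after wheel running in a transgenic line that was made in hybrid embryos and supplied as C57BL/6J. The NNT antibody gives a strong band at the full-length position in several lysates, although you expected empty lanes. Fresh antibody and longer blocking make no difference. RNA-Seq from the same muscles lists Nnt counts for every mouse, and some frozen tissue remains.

The band may be real NNT. Transgenic lines with mixed founders can carry intact Nnt while being described as C57BL/6J. K18-hACE2 from Jackson is one such line. Carriers can make up a whole cohort or linger in a backcrossed colony, so purchase records cannot tell you which lanes should be empty.

Stop adjusting the blot and genotype every mouse, including those without a band. The direct route is PCR on the frozen tissue, with an assay that distinguishes both alleles. You can also use the sequencing data.

1. Set aside the gene count table. The deleted allele still produces RNA, and the usual reference genome comes from C57BL/6J.
2. Obtain retained exon 2 and deleted exon 9 from a full-length Nnt transcript. Confirm that your exon 9 falls within the deletion, as annotations number exons differently.
3. Scan each animal's raw reads with BBDuk or a similar tool, requiring exact 31-base matches. Score a pair once when either mate matches.
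4. Read clear support for both exons as an intact allele, and abundant exon 2 without exon 9 as homozygous deletion. Make no call if both are scarce.
5. Before believing a zero, multiply that mouse's exon 2 count by the exon 9 to exon 2 ratio from similarly prepared carriers, then halve it to cover heterozygotes. The answer should comfortably exceed five.
6. Use PCR to confirm doubtful calls and to distinguish one intact copy from two.

Now compare genotypes with lanes. A full-length band is expected in carriers. If it appears in a confirmed homozygous deletion animal, investigate sample identity and antibody specificity.

Log Nnt status apart from supplier and breeding history. Carriers are not pure C57BL/6J, although this test cannot name the other strain. Finally, compare genotypes between runners and sedentary controls. Adjust for genotype if it varies independently of exercise, and disclose the confounding if it does not.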